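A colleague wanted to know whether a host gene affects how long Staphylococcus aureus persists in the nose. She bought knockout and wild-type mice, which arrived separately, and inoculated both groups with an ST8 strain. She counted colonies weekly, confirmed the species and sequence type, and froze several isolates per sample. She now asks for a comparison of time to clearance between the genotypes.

The clearance curves must wait until the isolates are traced to the inoculum. Vendor mice sometimes carry their own ST8 S. aureus, which may block the incoming strain and keep cultures positive. A mouse that never took up the inoculum would then rank as a persistent carrier. Because the genotypes arrived separately, a shipment difference could pass for a gene effect.

She should first sequence spa from the frozen isolates and the stock. Different types indicate other strains, and clustering by cage or shipment suggests prior carriage. Since she has no baseline cultures, matches need whole-genome comparison or a validated strain marker. She can then multiply each count by the confirmed fraction and rebuild the curves, analyzing cages with residents separately. A few isolates can miss a minority strain, so clearance in those cages remains uncertain.

Until then, her data describe ST8 carriage of unconfirmed origin. How often this error occurs is unknown. Any repeat should include nasal and fecal screening of every shipment, plus separately caged shams of both genotypes.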